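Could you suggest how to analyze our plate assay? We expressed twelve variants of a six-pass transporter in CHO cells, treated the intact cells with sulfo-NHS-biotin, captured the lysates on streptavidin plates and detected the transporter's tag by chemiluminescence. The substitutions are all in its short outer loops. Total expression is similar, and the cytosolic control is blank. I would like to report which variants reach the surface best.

First establish that these exact constructs can be labeled. Your signal is surface abundance multiplied by labeling efficiency, and loop substitutions can change either. On predicted structures, discount extracellular lysines that are buried, salt-bridged or against the membrane. Keep the assay if exposed lysines remain undisturbed and a known surface version labels well above an ER-retained one. Otherwise, image cells confocally with EGFP-CAAX and calculate the fraction of above-threshold marker intensity overlapping above-threshold transporter. Trust only large differences, and confirm them by plasma membrane fractionation against the retained control.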